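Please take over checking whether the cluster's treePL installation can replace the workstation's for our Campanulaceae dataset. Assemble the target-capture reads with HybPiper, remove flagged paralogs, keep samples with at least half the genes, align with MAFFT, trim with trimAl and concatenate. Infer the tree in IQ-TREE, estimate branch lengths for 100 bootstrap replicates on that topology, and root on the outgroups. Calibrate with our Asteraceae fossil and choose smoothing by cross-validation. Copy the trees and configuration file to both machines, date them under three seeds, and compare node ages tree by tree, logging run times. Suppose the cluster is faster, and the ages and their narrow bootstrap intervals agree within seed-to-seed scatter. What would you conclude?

What we are comparing is two installations, so let's ask whether anything in the preparation could hide a difference between them. Paralog removal can miss copies, the half-gene threshold leaves gaps, and trimAl can remove real fast-evolving sites along with poor alignment. Concatenation also forces conflicting gene histories onto one tree. Each could distort branch lengths, but all happen before we copy the files, so both machines receive the same problem.

Rooting does more than orient the tree, since it also divides a branch between the two basal lineages. Likewise, the Asteraceae fossil sets the timescale from outside Campanulaceae, and smoothing governs how rates carry across. These choices could shift every age, but the shared trees and configuration apply them equally. Could the constraints force agreement? A node pressed against its calibration bound might match trivially, but we are comparing the uncalibrated nodes too, and each installation has to estimate those.

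The narrow intervals are tempting to overread. With a long alignment and fixed topology, resampling sites changes branch lengths only slightly, and it leaves out uncertainty in the fossil, topology and rate model. That would matter if we were claiming accurate divergence dates, but it does not undermine a comparison of machines. The optimiser's randomness is more relevant, because different builds can follow different paths even from the same seed. Our three seeds give a practical measure of that scatter, and pairing 100 trees should expose a consistent offset that overlapping intervals might conceal.

I would conclude, with high confidence, that the cluster can replace the workstation for this dataset and configuration, giving equivalent ages in less time. The risk of a meaningful hidden difference looks small, so we should go ahead as planned.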